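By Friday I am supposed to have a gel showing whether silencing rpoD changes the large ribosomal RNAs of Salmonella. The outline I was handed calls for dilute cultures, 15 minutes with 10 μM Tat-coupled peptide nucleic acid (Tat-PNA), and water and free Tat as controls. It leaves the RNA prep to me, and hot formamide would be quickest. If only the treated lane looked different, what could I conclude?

A band's position comes from the RNA's length and from anything still bound to it after extraction, so my gel reports on the prep as well as the cell. Hot formamide gives clearly shifted 23S and 16S bands from Tat-PNA-treated Salmonella, even with column cleanup, possibly because conjugate stays on the rRNA. Lysozyme followed by RLT buffer gives normal bands.

Neither of my controls would warn me, since water and free Tat samples look fine after formamide. I'd end up crediting rpoD silencing with a shift that scrambled Tat-PNA also produces. I need a scrambled arm, and I need to judge the prep on cells that received intact conjugate.

So I'll stabilize all four samples in RNAprotect Bacteria, pellet them, and give them 5 minutes at room temperature with 0.5 mg/ml lysozyme in TE, pH 8.0. Then come 3.5 volumes of RLT, ethanol to 60%, and miRNeasy columns. Friday's figure will show 60–100 ng of each of those preps on a 6% polyacrylamide, 7 M urea gel.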